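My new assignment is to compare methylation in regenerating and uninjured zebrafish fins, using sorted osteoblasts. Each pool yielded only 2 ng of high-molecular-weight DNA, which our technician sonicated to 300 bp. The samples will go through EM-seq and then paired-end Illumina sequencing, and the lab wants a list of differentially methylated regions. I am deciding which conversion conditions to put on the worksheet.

With so little DNA, should I soften the denaturation? Using about 67% formamide at 80 °C improves yield when fragments run to several kilobases, probably because fewer strands get a heat-induced break between their adapters. Mine are 300 bp, so each is a small target for breakage, and the change has no established advantage in short-read libraries. Low input alone is no reason to depart from the kit. The worksheet will specify the normal 20% formamide at 85 °C for 10 minutes, followed by immediate chilling and deamination with our usual conversion controls.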